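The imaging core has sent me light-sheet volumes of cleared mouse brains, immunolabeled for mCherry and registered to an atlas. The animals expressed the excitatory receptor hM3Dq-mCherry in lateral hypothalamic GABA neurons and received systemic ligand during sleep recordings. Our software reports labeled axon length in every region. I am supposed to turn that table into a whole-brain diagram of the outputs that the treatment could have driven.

Imaging the entire brain does not change what was labeled. The software traces axons that contain detectable receptor, while spikes triggered at the cell body can also travel down branches that contain very little. A diagram drawn from this table could omit real outputs and make the activation look too selective.

I need a map from an unfused reporter. I will ask for mCherry-only brains with comparable serotype, promoter, titer, volume, coordinates and expression time. If there are none, I will propose co-expressing cytosolic GFP with the receptor. After confirming that the labeled hypothalamic populations are similar, I will keep clearing, staining, imaging and segmentation the same and compare region by region.

Regions reached only by the unfused reporter will go on the diagram as potentially driven. I do not know whether this construct underreports in these neurons, so I cannot simply scale up the table. Until the comparison is done, I will title the figure "Distribution of detectable receptor," and I will mark no region as unaffected without release measurements on and off the ligand.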